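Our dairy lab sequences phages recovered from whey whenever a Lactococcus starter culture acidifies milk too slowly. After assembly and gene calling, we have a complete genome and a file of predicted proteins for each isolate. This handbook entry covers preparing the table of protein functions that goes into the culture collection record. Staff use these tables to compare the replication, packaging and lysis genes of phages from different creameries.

1. Assign families. Build each protein's profile with HHblits against UniRef30 and search PHROG, accepting a probability of at least 80% and an E-value of at most 1e-4. Treat the name as provisional, because these scores measure resemblance to a family whose name may be mistaken.

2. Read the whole table for normally single roles listed twice. A duplicate tells you where to look first. Given two small terminases, prefer the one adjoining the large subunit and investigate the other.

3. Search every profile against pdb70. Do not skip named proteins, since that is how wrong names survive. Consider hits with probability above 80% and E-value below 1e-3. Inspect coverage, because one small shared domain cannot establish a whole protein's function.

4. Examine the genes on either side. Phage genes for one process often cluster, which helps you choose between candidate functions. Position alone cannot overturn a name, because phage genomes are mosaic.

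5. Decide, giving this step the most care. When structures and neighbors point to the same alternative, replace the name however good the family score is. Keep names that fit, and enter "uncertain" when the evidence conflicts or is uninformative. The model case is phrog_800, listed as "terminase small subunit" in September 2021. Kutterviruses have their usual terminase pair elsewhere, while this gene sits with nucleotide metabolism genes and its protein matches deoxynucleoside kinase structures. It is best entered as a putative deoxynucleoside kinase.

6. Verify the change. Look for the same arrangement in relatives, and confirm that another gene covers any essential role you removed. Identical labels in relatives do not count, as they share a source.

7. Record the original label, release and evidence, since later releases may differ. Mark new functions as putative. Even the phrog_800 correction is computational, and it does not tell us how often dairy phage labels are wrong.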